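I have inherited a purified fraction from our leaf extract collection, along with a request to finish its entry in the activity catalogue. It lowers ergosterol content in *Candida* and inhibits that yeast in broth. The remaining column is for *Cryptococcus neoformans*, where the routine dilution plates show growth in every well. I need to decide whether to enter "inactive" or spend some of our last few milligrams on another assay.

I should run matched plates in air and 5% CO2, using one inoculum and holding both at 35°C for 72 hours. This fraction affects sterols, and tissue levels of CO2 alter cryptococcal membranes, so routine incubation could hide activity. Provided the untreated wells grow well, I will divide the minimum inhibitory concentration in air by that in CO2 and trust a repeatable shift of fourfold or more. The evidence covers few compounds, so my fraction may not shift. I will write "inactive" only if it fails in both atmospheres.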